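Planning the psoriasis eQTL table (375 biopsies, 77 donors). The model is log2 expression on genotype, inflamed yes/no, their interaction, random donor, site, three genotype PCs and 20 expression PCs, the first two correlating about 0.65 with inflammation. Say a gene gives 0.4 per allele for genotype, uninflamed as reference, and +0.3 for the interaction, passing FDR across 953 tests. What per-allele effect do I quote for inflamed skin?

In a model with a genotype-by-inflammation term, the genotype coefficient is the slope in the reference state, and the interaction is how much that slope changes in the other state. With uninflamed coded 0 and inflamed coded 1, the slope in inflamed skin is the sum of the two. The random donor term accounts for repeated biopsies from the same person and doesn't alter that arithmetic.

The expression PCs might give you pause, since two of them track inflammation and will absorb much of the average difference between inflamed and uninflamed skin. That makes the inflammation main effect hard to interpret, but it isn't part of your sum. To remove the genetic effect, the PCs would have to capture the genotype-dependent variation itself. They summarise thousands of genes, and a typical cis variant acting on one gene contributes almost nothing to them, so their main job here is to reduce noise.

Quote 0.4 + 0.3 = 0.7 log2 units per allele in inflamed skin, which is about 1.62-fold, or 62% higher expression per copy of the effect allele. The uninflamed effect is 0.4, or about 1.32-fold. The interaction of 0.3 means that the per-allele fold change is about 1.23 times as large in inflamed skin.

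For the standard error of 0.7, add the variances of the two coefficients and twice their covariance, then take the square root. Alternatively, refit with inflamed as the reference and read the estimate and interval directly from the genotype row. In the table, give the effect allele, both slopes with their confidence intervals, and the interaction with its FDR value, which refers to the difference between the slopes.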